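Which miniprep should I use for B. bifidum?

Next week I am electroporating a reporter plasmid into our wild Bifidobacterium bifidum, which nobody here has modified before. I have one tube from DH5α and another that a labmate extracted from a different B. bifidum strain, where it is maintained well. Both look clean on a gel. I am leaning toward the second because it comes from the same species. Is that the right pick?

Use neither. Put the plasmid into dam⁻ dcm⁻ E. coli and prep it again, since DH5α methylates DNA. Your labmate's strain may have different restriction–modification systems from yours, and mismatched methylation can give fewer colonies than none at all. Sharing a species name guarantees no protection. Reserve bifidobacterial donors for derivatives of your own recipient or verified methylation matches.

Nobody knows how common this penalty is. You can test that second tube against an equal amount of unmethylated plasmid, in triplicate on the same cells, and keep it only if it yields more.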